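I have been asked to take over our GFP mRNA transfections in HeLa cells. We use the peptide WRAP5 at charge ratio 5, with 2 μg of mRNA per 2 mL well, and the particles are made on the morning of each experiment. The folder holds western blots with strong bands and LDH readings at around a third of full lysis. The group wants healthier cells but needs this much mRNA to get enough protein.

What catches my eye is that every batch was used on the day it was mixed. Storage time is a formulation variable, and we have never varied it. WRAP5 particles kept assembled at 4 °C for one to three months can cause very little leakage and still express well. Perhaps free peptide gradually joins the particles or sticks to the tube, although neither idea has been tested.

Since I cannot drop to 1 μg, I will formulate a month ahead. Each well needs 2 μg of mRNA pipetted into 6 nmol of peptide, in equal volumes of 5% glucose. I will wait 30 minutes, sonicate for five and refrigerate the mixture, saving unmixed peptide and frozen mRNA.

The evidence is thin, so I want fresh particles from those stocks beside the aged ones, on one plate and one blot. Both get four hours without serum, then 10% serum until the 24-hour readings. I will switch if LDH falls, ideally well below 20%, and GFP stays adequate. If both signals vanish, I have probably lost material.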